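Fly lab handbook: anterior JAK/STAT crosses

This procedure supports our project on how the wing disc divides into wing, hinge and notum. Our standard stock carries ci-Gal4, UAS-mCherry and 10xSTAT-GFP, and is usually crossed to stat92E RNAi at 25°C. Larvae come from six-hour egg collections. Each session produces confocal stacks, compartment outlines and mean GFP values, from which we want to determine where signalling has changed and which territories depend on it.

Steps 1 and 2 have the greatest effect on your conclusions.

1. **Use dominant-negative Dome when inhibition must stay local.** Blocking the pathway lifts its restraint on the ligand Unpaired (Upd). With stat92E or dome RNAi, the excess leaves the anterior and overactivates the posterior. Dome without its intracellular domain retains the ligand. Verify its strength, as inhibition may be less complete.

2. **Include a cross without inhibitor in every session.** Keep staging and acquisition identical, subtract background, and report each compartment's GFP divided by the mean for that compartment in control discs. Never use the mCherry-negative side of an RNAi disc as the reference. Doing so makes its elevation invisible and inflates the apparent silencing.

3. **Fix early, middle and late third instars for upd in situ hybridization.** A series is needed because normal expression begins broadly and then refines to five spots in the hinge. Knockdown tissue should show heavier staining that fails to refine.

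4. **Probe stat92E mutant clones too.** Retained upd in the pouch supports the feedback independently of RNAi.

5. **Score mirror and Nubbin in the posterior.** Escaped ligand can lower the notum marker mirror and induce Nubbin-positive wing tissue. Inspecting only red cells would miss this.

6. **Combine dome RNAi with the trap.** Loss of ectopic wings points to ligand escape as their cause. The hairpin must target the deleted intracellular region, because otherwise it also removes the trap.

7. **Treat posterior drivers as a separate experiment.** JAK/STAT offsets Engrailed's effects on survival and the cell cycle. Expect a posterior block to cut that compartment's relative area to roughly a quarter of normal, with only partial recovery from dIAP1 or Cyclin A.

8. **Limit claims to your measurements.** The posterior increase has no established magnitude or range, and is better documented for dome than for stat92E, so confirm it in our cross. These steps do not show direct repression of upd.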